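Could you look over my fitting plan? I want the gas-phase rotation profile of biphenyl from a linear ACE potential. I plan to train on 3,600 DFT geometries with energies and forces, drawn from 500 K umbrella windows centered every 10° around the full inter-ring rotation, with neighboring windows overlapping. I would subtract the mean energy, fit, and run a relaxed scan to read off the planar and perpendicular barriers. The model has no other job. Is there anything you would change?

Your plan is sound, including the mean subtraction.

That step causes trouble when a linear ACE model has to predict outside its training range. For azobenzene trained on 500 K frames, a mean-referenced fit gives an unphysical energy drop once the central torsion turns past the sampled angles, although no bond breaks. Work of that kind calls for one-body terms fixed to isolated-atom energies, at the price of slightly higher test error.

Your overlapping windows cover the whole rotation, including both barrier tops. Every angle you will scan has training data around it, so you are interpolating, and mean-referenced fits do slightly better at that.

1. Hold out some frames from every window.
2. Subtract the mean of the remaining energies, and fit energies and forces together.
3. Choose the regularization strength on a validation subset, and report the held-out errors by angle.
4. Run the relaxed scan, and take each barrier as its peak energy minus that of the twisted minimum.

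Go ahead with the mean-referenced model.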